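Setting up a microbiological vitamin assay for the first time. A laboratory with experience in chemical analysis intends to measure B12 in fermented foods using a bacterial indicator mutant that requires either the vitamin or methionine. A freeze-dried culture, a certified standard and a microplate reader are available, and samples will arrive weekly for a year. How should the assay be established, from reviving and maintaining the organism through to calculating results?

Set this up as a turbidimetric microplate assay with a frozen seed bank and a methionine control for every food. The organism is presumably an E. coli or Salmonella metE mutant, so methionine in fermented samples can read as B12.

- Revive it in the supplier's recommended medium and streak for purity. Confirm growth on minimal medium with B12 or methionine, and none without. Freeze master stocks and about 70 single-use vials in 15% glycerol at −80 °C.
- For each run, grow one vial in glucose minimal medium with limiting methionine, wash three times and inoculate at a final OD600 of about 0.005. Carryover is the usual cause of high blanks.
- Extract 1 g of food in about 20 ml of pH 4.5 acetate buffer with trace cyanide at 100 °C for 30 minutes, using a fume hood and your cyanide procedures. This releases B12 as stable cyanocobalamin. Neutralise, make to volume and filter sterilise, protecting from light.
- Initially try twofold standards spanning roughly 1 to 1,000 pg/ml, then narrow to the responsive range. Mix 100 µl of standard or extract with 100 µl of inoculated double-strength medium. Run triplicates, three or more sample dilutions, and standards and uninoculated extract blanks on every plate.
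- Incubate at 37 °C for a fixed 16 to 24 hours, with water in the outer wells, then resuspend and read OD600.
- Fit a four-parameter logistic curve. Multiply interpolated concentrations by dilution and extract volume, divide by sample mass and report µg/100 g. Dilutions should agree within about 20%, with spike recoveries around 80 to 120%.

To check for methionine, heat a portion of extract at pH 12 to destroy B12, neutralise and reassay. Subtract small residual activity, but use immunoaffinity cleanup if it is substantial.

Validate with a certified food reference material and chart a frozen control weekly. The indicator can also respond to pseudovitamin B12, so confirm each new food type by LC-MS before making nutritional claims.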